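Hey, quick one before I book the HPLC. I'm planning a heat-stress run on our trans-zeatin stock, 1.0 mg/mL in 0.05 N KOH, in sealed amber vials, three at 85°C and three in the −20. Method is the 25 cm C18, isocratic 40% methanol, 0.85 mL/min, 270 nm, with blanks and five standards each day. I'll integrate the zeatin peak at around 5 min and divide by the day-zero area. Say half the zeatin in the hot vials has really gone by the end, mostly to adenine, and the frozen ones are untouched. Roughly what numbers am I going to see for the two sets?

Let's follow a zeatin molecule through the run. In the KOH it sits as a soluble anion, and at 85°C we're supposing that half of those molecules are lost, mostly by shedding the side chain. Cooling largely stops that chemistry, and adenine won't turn back into zeatin while it waits in the autosampler. The frozen molecules only need to be fully thawed and mixed.

Adenine keeps the purine ring and absorbs well at 270 nm, so if it travelled with zeatin, we could see almost no loss. But assuming the usual 4.6 mm bore, our column has a void time of roughly 3 minutes. Adenine is much more polar and barely sticks in 40% methanol, so we expect it at roughly 3 to 3.6 minutes, while zeatin's side chain holds it until 5. With peaks a few tenths of a minute wide, that is comfortable separation. A minor product such as the cis isomer could run closer, but with most of the loss going to adenine, it would probably add only a few points.

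We should also ask whether arriving in alkali changes how zeatin runs. A large plug of 0.05 N KOH in unbuffered eluent could keep it ionised and distort its peak. A 1 mg/mL stock will normally be diluted or injected in a very small volume to keep the detector linear, though, and the day-zero sample gets the same treatment. With matching dilution and a clean peak at 5 minutes, we have little reason to expect a biased ratio.

So we should see about 0.5 of the day-zero area for the hot vials and about 1.0 for the frozen ones, give or take a few percent, corresponding to roughly 0.5 and 1.0 mg/mL. The hot samples should also show a new adenine peak shortly after the solvent front.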